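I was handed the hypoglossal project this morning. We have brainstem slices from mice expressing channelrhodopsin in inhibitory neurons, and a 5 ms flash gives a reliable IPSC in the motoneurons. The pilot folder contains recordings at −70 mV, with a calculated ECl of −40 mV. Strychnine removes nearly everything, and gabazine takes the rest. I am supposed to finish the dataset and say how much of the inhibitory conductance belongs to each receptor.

My first impulse is to divide the strychnine-resistant amplitude by the control. But what would that assume? The current ratio is

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly),

so I would be betting on equal reversals. Dialysis doesn't guarantee that. They can differ by 10–15 mV and sit as much as 30 mV or so below ECl, which could put E_GABA right at our holding potential. That little remainder could conceal a substantial conductance.

So I need two I–V curves from each motoneuron. I'll patch with caesium and QX-314, shuffle 800 ms steps between −105 and +15 mV at 10 mV spacing, and flash 600 ms in. I want four passes, with 10 seconds between trials, in control, in strychnine, and finally with gabazine added to show that nothing survives. That means holding each cell for well over half an hour, counting washes.

Some voltage-gated current will remain. I'll fit a cubic to the baseline on either side, skip the roughly 100 ms response, and subtract the fit. Then I'll take the mean from 4 to 20 ms after light onset. Each command needs the junction potential subtracted, along with total current times uncompensated series resistance.

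Strychnine changes the current and therefore the voltage error, so I must fit splines first and subtract at equal corrected voltages. The difference is glycine, and the resistant curve is GABA. Their zero crossings give me the reversals, and their slopes at −60 mV give me g_GABA/(g_GABA + g_gly) for that cell. The current fraction at the most positive step should be close.

I'll quote flash length and window, because longer flashes favour GABA, and admit that distant synapses may be underweighted. Not every lab finds this separation. If my own crossings overlap, I can use the pilot ratios after all.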